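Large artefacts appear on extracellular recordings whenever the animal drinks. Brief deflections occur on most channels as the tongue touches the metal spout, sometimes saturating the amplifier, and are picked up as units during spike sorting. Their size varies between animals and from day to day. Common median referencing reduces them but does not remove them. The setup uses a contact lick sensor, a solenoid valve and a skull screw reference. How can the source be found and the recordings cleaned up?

The likeliest source is the contact sensor, which passes current through the animal when the tongue closes the circuit. Next is the junction potential between wet tongue and metal, which persists with the sensor off. Both vary with wetness and reference impedance. Solenoid pickup and movement or jaw EMG are less likely, given the timing.

To separate them, record licking with the sensor fully disconnected, then with a plastic or glass spout, and finally fire the valve without licking. Whichever change removes or reproduces the artefact identifies it. Anything left during licking on plastic suggests EMG or a moving connector.

The best fix is usually a nonmetal spout with an infrared beam or video detection, as capacitive sensors can also inject noise. Keep the animal and water line isolated from other metal, and check the skull screw connection in the worst animals. For valve pickup, fit a flyback diode and a separate supply. For movement or EMG, secure the headstage and try a reference in the brain.

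In existing data, detect events appearing simultaneously across channels and interpolate over them before filtering, which otherwise causes ringing. Start with 1 ms before to 5 to 10 ms after, extending until the amplifier recovers. Then median reference by shank, re-sort, and reject clusters without a localised waveform. Saturated samples are unrecoverable, so treat blanked periods as missing, or they will look like lick-locked inhibition.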